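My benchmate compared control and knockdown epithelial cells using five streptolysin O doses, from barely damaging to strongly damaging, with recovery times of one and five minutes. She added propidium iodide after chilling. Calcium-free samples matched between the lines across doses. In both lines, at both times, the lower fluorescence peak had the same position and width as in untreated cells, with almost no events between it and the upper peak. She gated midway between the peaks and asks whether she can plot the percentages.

These histograms arise because dye enters only those cells whose membranes are still open during staining. Sealed cells retain background fluorescence, and badly damaged cells become bright. When cells close incompletely, they can take up just enough dye to move the lower peak or fill the space above it. A valley gate then overstates repair, and the boundary needs to sit at the edge of the untreated peak.

Here, however, the lower peak coincides with the untreated one and the gap is essentially empty. Repair is behaving as an all-or-none event, so her gate is appropriate. She has also covered early recovery and heavy wounding, and her calcium-free samples argue against unequal damage.

She can go ahead and plot the percentage of bright cells against dose for each recovery time, showing the replicates. To remove background death, she can use 100 × (P − P₀)/(100 − P₀), where P is the bright percentage with toxin and P₀ is that without. Reports of partial resealing vary from lab to lab, so she should glance at the same overlays whenever she changes cell lines.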